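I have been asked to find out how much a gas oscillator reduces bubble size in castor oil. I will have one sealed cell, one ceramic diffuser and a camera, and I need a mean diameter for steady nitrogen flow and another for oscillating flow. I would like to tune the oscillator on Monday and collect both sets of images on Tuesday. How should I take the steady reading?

Each diameter comes from a diffuser and liquid with a history, and mine would include Monday's tuning. In sealed cells of imidazolium ionic liquids with sintered alumina, steady bubbles can be about a third smaller after oscillation, which can hide half or more of the difference between modes. In castor oil that is only a risk, but avoiding it costs little. I will start clean and dry, let steady bubble size stabilize, and record my baseline before any tuning. Then I will oscillate at matched outlet flow, compare against that baseline, and report later steady readings separately.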